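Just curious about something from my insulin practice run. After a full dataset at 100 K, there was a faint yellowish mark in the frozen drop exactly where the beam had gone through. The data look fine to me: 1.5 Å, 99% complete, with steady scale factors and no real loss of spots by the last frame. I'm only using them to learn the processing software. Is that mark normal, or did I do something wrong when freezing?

That mark is normal, and you did nothing wrong when freezing. X-rays ionize the solvent and cryoprotectant, producing trapped electrons and radicals, some of which absorb visible light. At 100 K they can barely move, so the color stays exactly where the beam went. Insulin's disulfides can also capture electrons, forming radicals that look yellow. The color usually fades on warming, sometimes with a little bubbling.

A freezing problem would show up as a cloudy drop, ice rings or smeared spots from the first frame. Your 1.5 Å resolution, steady scale factors and lasting spots indicate that the crystal held up well, so carry on processing.

If you later refine the structure, you may see some negative difference density at the disulfides, because they are damaged well before the diffraction fades. That won't matter for learning the software, and comparing maps from the first and second halves of the run makes a nice exercise if each is complete enough.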